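A hasty reader of a fatty-acid transfer assay in yeast membranes would conclude that the enzyme dislikes ricinoleate, since little of that product is recovered. Ricinoleate is actually its favourite, but the yeast's own enzymes split the product during incubation. Any crude preparation may destroy the thing being measured.

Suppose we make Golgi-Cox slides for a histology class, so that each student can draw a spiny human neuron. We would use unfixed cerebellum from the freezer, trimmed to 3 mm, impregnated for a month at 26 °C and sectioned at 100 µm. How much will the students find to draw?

This too is a long incubation of material carrying its own enzymes, which have time to consume the target. Brain enzymes replace the yeast's, and neurons replace the product. Expect thinly populated slides, easily blamed on weak stain.

The biochemist can still count the split product, but digested neurons can't be recovered. Thawed human brain autolyses in warm Golgi-Cox solution, leaving roughly a quarter of the neurons obtainable near 0 °C, so prevent the loss:

1. Chill the solution, and immerse slabs while barely thawed.
2. Keep the jar in ice water, in darkness.
3. Replace with cold solution on days 1, 8, 15, 22 and 28.
4. Remove on day 30, accepting somewhat shorter dendrites for many more neurons and spines.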